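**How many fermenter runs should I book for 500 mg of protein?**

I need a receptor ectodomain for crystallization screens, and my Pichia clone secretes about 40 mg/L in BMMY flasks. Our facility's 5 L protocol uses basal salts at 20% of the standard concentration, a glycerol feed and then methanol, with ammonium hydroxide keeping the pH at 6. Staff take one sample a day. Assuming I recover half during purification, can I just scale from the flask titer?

First get 5 g/L ammonium chloride written into the batch recipe, to go in before the initial pH adjustment. Otherwise a run could yield nothing, because proteolysis in such dilute salts can start without warning and finish off the product before the next daily sample.

Your flasks have abundant nitrogen from their rich medium. The facility's medium gets its initial supply from the ammonia needed to neutralize its acid, which comes to only about 70 mM, and holding the pH does not guarantee holding that level. The supplement more than doubles it. Starvation is a plausible explanation for the degradation, though the evidence is narrow and your protein may behave differently.

Book one supplemented pilot. From the glycerol feed on, check ammonium every few hours, top it up early if it is running down, and save supernatant. Use reducing gels, since disulfides can hold a clipped ectodomain together.

Then divide 500 mg by the product of peak intact titer, supernatant volume and your 0.5 recovery, and round up. If you capture by ion exchange, budget time to dilute or diafilter first.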